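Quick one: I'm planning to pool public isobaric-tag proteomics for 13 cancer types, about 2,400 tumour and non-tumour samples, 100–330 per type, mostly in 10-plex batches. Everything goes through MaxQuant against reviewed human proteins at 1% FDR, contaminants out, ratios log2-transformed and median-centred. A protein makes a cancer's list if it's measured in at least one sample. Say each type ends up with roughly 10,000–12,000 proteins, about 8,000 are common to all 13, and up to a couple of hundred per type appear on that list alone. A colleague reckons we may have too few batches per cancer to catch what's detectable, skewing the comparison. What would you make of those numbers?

In an isobaric experiment, the samples in a plex are mixed and run together, so a protein identified in that batch usually gets values in nearly every channel. The batch is therefore the unit of detection. Abundant proteins turn up every time, while scarce ones are picked for fragmentation in some batches and missed in others. Because you need only one measurement, each list is the union of its batches, which grows quickly over the first few and then flattens.

Your colleague would be right if some cancers were still on the steep part of that curve, with only two or three batches. But 100–330 samples means roughly 11–37 batches per type, allowing for a reference channel. As a rough illustration, a protein seen in a third of batches has about a 99% chance of appearing at least once in 11, and one seen in a fifth has about a 90% chance. Extra batches mainly add proteins at the edge of detection. Your totals fit this, since 10,000–12,000 is about what deep, fractionated tissue proteomics can reach, and a threefold spread in sample number leaves only about a 20% spread in list length.

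So I'd take the numbers at face value. You have deep, broadly comparable coverage of all 13 types, with a shared core of about 8,000 proteins making up roughly 67–80% of each list. Most of the rest is shared by several types, and at most about 2% is unique to one. Those small sets mean "detected only in this type", and will mix tissue-restricted proteins with sporadic identifications, so rank them by how many batches they appear in when choosing candidates. The main finding is that these tissues express largely the same detectable proteins, and the common 8,000 give you a good basis for comparing tumour with non-tumour abundance. I'd go ahead with the batches you have.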